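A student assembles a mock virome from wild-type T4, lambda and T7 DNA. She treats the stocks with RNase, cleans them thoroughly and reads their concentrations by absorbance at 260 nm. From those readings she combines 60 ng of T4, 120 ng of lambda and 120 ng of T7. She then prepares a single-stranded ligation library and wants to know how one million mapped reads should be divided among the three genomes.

**Question 1. Do her recorded masses need adjusting before she predicts the reads?**

They do not. Adjustment is needed when heavily modified DNA has been portioned out using a fluorescent dye. Qubit appears to under-read T4's glucosylated, hydroxymethylated DNA about threefold, so a Qubit-based pool contains extra T4. As a minority member, it can then take roughly two to three and a half times its nominal share of a ligation library. This student took her concentrations from absorbance, so no dye influenced the volumes she pipetted. She also removed the RNA and free nucleotides that would inflate those readings. Tripling her T4 mass would correct an error she never made.

**Question 2. What counts should she expect?**

She uses the ordinary mass calculation. First, she adds the inputs to get 60 + 120 + 120 = 300 ng. Next, she divides each input by that total, obtaining 20% for T4 and 40% each for lambda and T7. Finally, she multiplies by one million, which gives a baseline of 200,000 T4 reads and 400,000 for each of the others. Genome length does not enter, because reads follow mass. If she wanted genome-copy shares, she would divide each fraction by its genome's length and rescale the results to sum to one.

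**Question 3. How should she interpret departures from that baseline?**

She divides each observed share by its expected share and checks whether any departure repeats in independently prepared pools. A consistent, moderate shortage of T4 could reflect a real library penalty, although the evidence on its size is thin and absorbance is itself imperfect. She could test this with a matching pool containing less modified T4. She should not expect T4 to vanish, since single-stranded ligation recovers it fairly well. Severe loss occurs with multiple displacement amplification, which she did not use.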